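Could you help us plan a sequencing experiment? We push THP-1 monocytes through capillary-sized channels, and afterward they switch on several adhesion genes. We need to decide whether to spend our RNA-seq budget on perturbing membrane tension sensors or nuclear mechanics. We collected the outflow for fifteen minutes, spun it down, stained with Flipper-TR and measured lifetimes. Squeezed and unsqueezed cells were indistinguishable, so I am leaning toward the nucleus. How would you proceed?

Dropping the membrane arm now could discard the right explanation. A rise in tension can fade within about ten minutes, and your cells had much longer. Repeat the measurement with cells labeled alive and fixed as they exit. The probe's response is reversible, but lifetime differences can persist through paraformaldehyde, with stretched cells remaining higher.

1. Before loading the device, incubate the cells with 1 µM Flipper-TR for 40 minutes at 37 °C.
2. Put some stained cells in full-strength PBS and some in half-strength PBS, about 274 and 137 mOsm. Fix the latter while swollen, preferably maintaining each buffer's strength in its fixative.
3. Take an unsqueezed aliquot, one that drips directly into fixative, and one that rests for ten minutes first. This timing matters most, so do not pool live outflow or spin it before fixing. Refine the rest period with a time course.
4. Give every tube a final 4% paraformaldehyde for 15 minutes at room temperature, then rinse twice.
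5. Settle the cells on poly-L-lysine-coated glass and image each equator at a consistent interval after fixation.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), and record each cell's lifetime from the component with most photons, usually the longer. Look through the maps for high patches that averaging would hide.
7. Confirm that the swollen control exceeds the isotonic one and that rested cells approach baseline.

A rise that subsides with rest, perhaps by a few tenths of a nanosecond, is consistent with transient tension and justifies keeping the membrane arm, though it does not show what drives the genes. If the osmotic pair overlaps, a negative result cannot guide your budget. Fix faster or measure live.

This approach has little validation beyond one cell line, and nobody knows what fraction of the signal survives. Lipid composition also affects lifetime. Compare only identically fixed samples, avoid permeabilization and long storage, and do not calculate absolute tension from a live calibration.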